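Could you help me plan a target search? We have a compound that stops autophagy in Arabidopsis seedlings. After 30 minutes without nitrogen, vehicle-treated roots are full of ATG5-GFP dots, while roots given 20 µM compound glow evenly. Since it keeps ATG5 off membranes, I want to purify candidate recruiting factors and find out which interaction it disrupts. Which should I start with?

Before purifying anything, check that ATG5 has left the membranes. Spread over many tiny structures, it would also glow evenly, and you could spend months studying a step that still works.

Prepare fed, starved plus vehicle, and starved plus compound roots, using your imaging line, dose and timing. Grind them in cold, detergent-free sucrose buffer and clear twice at 1,600 × g for 15 minutes. Keep some lysate and spin the rest at 137,000 × g for 20 minutes.

Blot lysate, supernatant and pellet for ATG12–ATG5 and ATG18, checking separation with PIP2;7 for membranes and UGPase for cytosol. Divide each protein's ratio to PIP2;7 in the treated pellet by that ratio in the vehicle pellet. Separately, measure lipidated ATG8 on a 13% gel with 6 M urea, identifying it by its absence from an atg5 null.

If the early proteins leave the pellet while totals hold, pursue recruitment and retention factors. If they stay or accumulate while lipidated ATG8 falls, exclude aggregation by flotation, then search between membrane binding and lipidation. If both persist, look at assembly factors.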